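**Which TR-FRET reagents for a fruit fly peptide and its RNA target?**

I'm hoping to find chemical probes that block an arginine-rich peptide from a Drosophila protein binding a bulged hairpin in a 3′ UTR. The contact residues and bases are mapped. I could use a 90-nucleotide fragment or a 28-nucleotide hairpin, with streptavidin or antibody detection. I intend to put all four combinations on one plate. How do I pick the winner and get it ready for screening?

**Best answer**

Use your contact map to make mutants, and judge each combination by how much signal it loses when binding is disrupted.

Simply taking the brightest can backfire. With Tat peptide and TAR RNA, biotin-streptavidin detection on either partner gives signal even without the binding bulge. Full-length TAR also outshines short hairpins while staying bright without the bulge. What works there is a dimmer combination of FLAG-peptide, europium anti-FLAG and a 31-nucleotide Cy5 hairpin. This is known for one pair in one buffer, so your antibody and short hairpin option is worth trying but has to earn its place.

Here is the order I would follow.

1. Obtain a binding-site mutant of each partner, labeled exactly like its wild type. Match the RNA lengths as well. Get unlabeled wild-type and mutant versions for competition.

2. Give every combination its own no-peptide background. With europium and Cy5, read the ratio of 665 nm to 615 nm emission.

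3. Swap in the labeled mutant RNA and, separately, the labeled mutant peptide. Each should bring the signal well toward background, though it may not get all the way.

4. Challenge the wild-type pair with excess unlabeled material. Wild type should suppress the signal, and mutants should not.

5. For a combination that passes, cross-titrate peptide and RNA. Titrate the detection reagent separately, since more can mean less signal, as it does with antibody in the Tat assay.

6. Compute Z′ as 1 − 3(sum of control SDs)/(absolute difference of control means), using wells with and without competitor. A no-peptide control can't tell you whether anything can displace the signal.

7. Follow up hits by gel shift and in cells, controlling for viability and for effects independent of your protein.

If none of the four survives steps 3 and 4, change the detection system or RNA construct and retest. Otherwise, optimize a survivor, even if it is the faintest on the plate.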